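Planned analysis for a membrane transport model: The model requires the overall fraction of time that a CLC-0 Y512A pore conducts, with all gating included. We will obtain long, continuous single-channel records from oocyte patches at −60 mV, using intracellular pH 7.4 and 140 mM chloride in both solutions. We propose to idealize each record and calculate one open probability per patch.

The records will be analyzed whole. Under these conditions Y512A often closes both pores, and some of the extra closures are short enough to be confused with fast gating. That would matter if the model needed the fast gate's own open probability, in which case we would favor C212S and omit zero-current events longer than 50 ms.

Our endpoint includes all gating. Every closure belongs in it, whichever gate is responsible, so we do not need to establish the origin of the brief ones. Removing long closures would inflate the value and make the model carry too much chloride. Changing the mutant would describe a different channel from the one being modeled.

We will filter at 100 Hz, assign three current levels, and sum the times T₀, T₁ and T₂ spent with zero, one and two pores open. For each patch, we will calculate (T₁/2 + T₂)/(T₀ + T₁ + T₂) with all closures retained. The mean across patches, with its uncertainty, will go into the model as overall open probability.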